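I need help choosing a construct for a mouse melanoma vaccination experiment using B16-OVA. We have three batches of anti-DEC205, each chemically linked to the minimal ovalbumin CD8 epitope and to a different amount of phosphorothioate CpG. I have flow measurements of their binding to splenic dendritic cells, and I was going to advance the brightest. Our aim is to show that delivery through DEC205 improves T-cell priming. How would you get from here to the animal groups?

Hold off on ranking by brightness. Both the epitope and the CpG can bind dendritic cells without DEC205, even on ice, so the brightest batch may be the least selective. CpG can make an irrelevant antibody stain almost as well as yours.

1. Make an isotype conjugate matching each candidate's peptide and CpG loading. This matters most, because bare isotype cannot reveal cargo binding. Compare these, the candidates and cargo-free anti-DEC205 on CD8α+ and CD8α− cells.

2. Titrate every reagent from about 0.3 to 120 nM and pick a dose below saturation. Coupling can raise the saturating concentration nearly tenfold, and 30 nM is a sensible first choice.

3. Apply competitors 15 minutes before staining. Use 100 µg/ml unlabelled anti-DEC205, 15 µM free unbiotinylated epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide. Test them singly and in combination, since one route can hide another.

4. Using median fluorescence for each subset, calculate fraction blocked = (unblocked − blocked)/(unblocked − background). The fractions need not total one. Inhibition by epitope or oligonucleotide implicates that cargo. On versions without CpG, peptide binding shows as near-complete competition of the isotype by free epitope, with only partial competition of the targeted antibody.

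5. If the epitope binds, rebuild before vaccinating. Genetically fused full-length ovalbumin is preferable, and a longer peptide is the alternative. Verify that receptor blockade eliminates staining and the matching isotype stays near background. Repeat this after attaching CpG, which can bring off-target binding back.

6. Give the chosen construct and its matched isotype to separate animal groups, and measure both uptake and T-cell priming. Binding predicts function poorly. With minimal epitope plus CpG, the isotype may even prime better, whereas a targeted fusion with CpG can prime better without greater uptake.

These expectations rest on limited, largely qualitative evidence from one mouse system, so let your own competition and priming measurements decide.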